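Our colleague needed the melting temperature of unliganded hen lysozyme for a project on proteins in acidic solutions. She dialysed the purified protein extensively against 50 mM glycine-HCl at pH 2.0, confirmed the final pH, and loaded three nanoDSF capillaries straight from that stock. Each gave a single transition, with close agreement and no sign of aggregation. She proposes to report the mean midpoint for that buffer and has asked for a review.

Her direct measurement is appropriate. The question to ask of any unliganded Tm is whether something could have remained bound without anyone adding it. Near neutral pH and above, surface histidines, carboxylates and terminal amines can hold stray metal from reagents or equipment. This can stabilise even a protein that is not a metalloprotein, and tidy replicates would not reveal it. Under those conditions, a review should ask for untreated and Chelex-treated samples to be melted side by side.

She dialysed and measured at pH 2.0, however. At that acidity, histidines and amines are protonated, as are most carboxylates, so incidental surface sites will not hold trace metal appreciably. A resin treatment would add handling without addressing a plausible source of error.

She should report the mean and standard deviation as planned, together with the buffer, pH, protein concentration and ramp rate. The value describes lysozyme in this acidic buffer, which is what the project asked for, and no further experiment is needed to support it.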